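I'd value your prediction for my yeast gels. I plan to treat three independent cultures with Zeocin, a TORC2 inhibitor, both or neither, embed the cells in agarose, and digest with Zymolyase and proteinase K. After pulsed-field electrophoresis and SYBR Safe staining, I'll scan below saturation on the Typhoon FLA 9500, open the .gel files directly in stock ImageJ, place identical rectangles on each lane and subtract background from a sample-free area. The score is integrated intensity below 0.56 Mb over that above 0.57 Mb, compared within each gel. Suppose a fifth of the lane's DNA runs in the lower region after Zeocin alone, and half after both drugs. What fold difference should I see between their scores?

I'll start with the DNA itself. Zeocin alone gives 0.2/0.8, or 0.25, and both drugs give 0.5/0.5, or 1. That is fourfold, provided pixel values are proportional to DNA mass. SYBR Safe staining is close enough to proportional, and the scan is unsaturated.

Could the choice of software matter? Summing pixels is the same arithmetic anywhere, but I need to consider what these pixels hold. Typhoon .gel files store square-root-encoded intensities, with a scale factor in a private TIFF tag. The scanner's analysis software reverses that encoding, whereas stock ImageJ opens the file as an ordinary TIFF and measures the stored values. The scale factor cancels in a ratio, but the square root doesn't, and background subtraction won't undo it.

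How much does that change things? If each region keeps roughly the same profile, the lower signal rises 2.5-fold, which reads as 1.58-fold. The upper falls to 0.625 of its value, which reads as 0.79. Dividing those, I get 2. Substantial gel background would soften the compression, because small increments on a large baseline are more nearly linear, and changes in band and smear shape would shift it too.

I therefore expect roughly twofold, perhaps somewhat more, although the true difference is fourfold, and all three cultures will share the distortion. To recover about fourfold, I'd use the Linearize GelData plugin, or convert to 32-bit and square the pixels, before subtracting background and integrating. Measuring in ImageQuant would also work.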